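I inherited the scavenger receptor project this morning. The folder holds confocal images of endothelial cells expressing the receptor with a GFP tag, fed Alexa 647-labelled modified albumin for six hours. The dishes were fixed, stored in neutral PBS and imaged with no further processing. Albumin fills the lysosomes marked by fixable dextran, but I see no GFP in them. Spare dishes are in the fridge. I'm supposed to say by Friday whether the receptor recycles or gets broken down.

I can't choose either yet, because the GFP could be there and dark. Acid quenches it, and I mustn't assume that fixation and neutral storage undid that. I'll treat half the spares with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Then I'll compare background-subtracted GFP in dextran spots against the untreated half, in neutral buffer with identical settings. If green appears, the tag arrived and was masked. Residual acidity is an unproven explanation, but this check works without my settling the mechanism.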